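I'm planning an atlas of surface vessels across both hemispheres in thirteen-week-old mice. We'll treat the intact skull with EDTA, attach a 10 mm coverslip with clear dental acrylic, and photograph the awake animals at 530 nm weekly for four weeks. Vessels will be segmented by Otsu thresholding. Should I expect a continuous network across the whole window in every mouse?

A continuous picture needs a continuously clear covering, and yours will be curing from the moment it is mixed. With any such material, there is a race between removing imperfections and losing the ability to do so. Whatever remains, or forms during drying, appears in every later image.

So be prepared for gaps in the same places each week. Flaws in the acrylic can hide branches, and thresholding may count their dark edges as vessels. The atlas could then record defects in the window as variation in anatomy. Don't count on EDTA to help, as it doesn't measurably improve vessel visibility.

I can't tell you how much you would lose, because results vary between labs and some get months of good imaging from cement. Measure the obscured fraction in your first windows, and mask artifacts and the rim before thresholding.

Your better prospect is NOA61 on untreated bone, because it waits for UV light before setting. Put a little in the center only, since filling the well first gives an uneven surface. Lower the coverslip, feed in more from the edges, and remove all bubbles under magnification. Shield the eyes and cure for roughly two to five minutes at 310–330 nm. Keep scoring clarity weekly, as mild clouding can still appear after two weeks.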